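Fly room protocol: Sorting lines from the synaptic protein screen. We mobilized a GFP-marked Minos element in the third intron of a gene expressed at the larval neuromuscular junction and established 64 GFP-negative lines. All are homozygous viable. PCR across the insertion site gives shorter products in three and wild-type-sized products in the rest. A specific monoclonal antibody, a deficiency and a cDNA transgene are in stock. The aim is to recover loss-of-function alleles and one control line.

1. Confirm that staining disappears in deficiency embryos, so that signal can be trusted.

2. Stain all 64 lines beside positive and null controls before discarding any. Complete excision with intact exons can still abolish detectable protein, so the 61 normal bands clear nobody. Only one characterized allele supports this, and your staining will show whether it happens here.

3. Measure S, junction intensity minus background, in unsaturated images. Calculate (S_line − S_null)/(S_control − S_null) to make batches comparable. Keep lines reproducibly below the control range, plus the three deletions, since inactive protein can stain.

4. Cross candidates to the deficiency, compare staining and phenotype with heterozygous controls, and test cDNA rescue. This ties the defect to the gene.

5. Sequence the whole locus, including introns, against the parental chromosome and a precise excision, because lesions can lie kilobases away. Check noncoding changes for conservation, but retain confirmed alleles regardless.

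6. Choose a control with normal protein and phenotype, and confirm key findings with an independent allele, because unstained lines may retain some function.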